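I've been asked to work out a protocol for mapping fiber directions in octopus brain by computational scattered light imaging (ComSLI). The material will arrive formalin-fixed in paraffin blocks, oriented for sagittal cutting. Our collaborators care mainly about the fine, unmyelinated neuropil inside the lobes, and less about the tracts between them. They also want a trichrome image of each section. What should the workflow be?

Somewhere in this workflow the embedding material gets washed out, and I'm using a method whose contrast depends on neighboring materials bending light differently. Change one of those neighbors and delicate structures may stop registering, even while coarse ones remain obvious. Physics alone won't tell me which stage is best.

What is known, from rather few brain sections, is that gray matter reads well in paraffin, fades into noise after xylene, and comes back only partially with a stain. White matter stays measurable throughout. The wax probably adds contrast around fibers, unmyelinated ones included. Neuropil is my nearest equivalent to gray matter, so I suspect a late scan would make the lobes look less organized than they are.

My default will be to scan with the paraffin still in place, with a pilot to see whether that holds for octopus. I'll cut two adjacent 5 µm sections, dry them without melting the wax, and wipe the bare glass. Each gets a full rotation at 45° illumination in 15° steps, at a constant exposure set on that section. In the neuropil I'll look for peaks about 180° apart, giving directions that match between the two. Then I'll rescan one after xylene and again after trichrome, resetting exposure each time. If the waxed map is the fullest, every remaining section gets scanned and inspected before it touches solvent.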